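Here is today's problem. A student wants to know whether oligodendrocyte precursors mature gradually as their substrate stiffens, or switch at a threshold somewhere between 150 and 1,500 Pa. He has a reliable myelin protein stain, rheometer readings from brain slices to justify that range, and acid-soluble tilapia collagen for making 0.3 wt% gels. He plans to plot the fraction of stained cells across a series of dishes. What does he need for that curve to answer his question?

He needs a trustworthy horizontal axis. Imagine he crosslinks with EDC, picks the familiar NHS:EDC ratio of 0.5, and treats dose as stiffness. At that ratio, equal dose steps need not give equal stiffness steps, so a jump in the material could pass for a switch in the cells.

So write this down: keep the molar ratio at 0.1. Now stiffness rises smoothly as EDC goes from 22 to 100 millimolar, covering his whole range. He mixes cold, keeps salt equal, and adds no neutralizing buffer, which would bring in fibrils as another variable. He lets the gels set overnight at 25 degrees, washes thoroughly, and coats them all alike.

Why not go lower? At 10 millimolar, his cells would be sitting on a failing gel. Why not higher? The modulus plateaus, and he might mistake that for biological saturation.

Don't assume my numbers fit his bottle. He should measure 22, 50 and 100 millimolar gels, interpolate each interval separately because the upper one is shallower, and plot maturation against pascals.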